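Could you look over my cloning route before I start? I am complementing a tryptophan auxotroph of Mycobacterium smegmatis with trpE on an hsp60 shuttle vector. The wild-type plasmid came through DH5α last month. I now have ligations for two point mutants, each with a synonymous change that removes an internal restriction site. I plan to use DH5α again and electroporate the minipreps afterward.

Go ahead with DH5α. The trpE mutants that warrant direct electroporation of ligations into mycobacteria are those encoding feedback-resistant enzymes, whose constitutive expression from hsp60 appears to harm E. coli. Your changes are synonymous, so both plasmids encode the same tryptophan-regulated protein that you have already cloned successfully. Pick a few colonies for each, check the minipreps by digestion, and sequence the promoter and entire gene. Then introduce the confirmed plasmids into your auxotroph and test for growth without tryptophan.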